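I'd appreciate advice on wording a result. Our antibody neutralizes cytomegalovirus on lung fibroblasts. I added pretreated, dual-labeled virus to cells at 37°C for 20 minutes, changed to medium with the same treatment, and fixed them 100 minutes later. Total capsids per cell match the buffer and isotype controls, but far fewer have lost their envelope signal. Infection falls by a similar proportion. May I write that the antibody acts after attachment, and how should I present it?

Yes, your data support that reading. Equal binding can mislead when it is measured only on ice, where cytomegalovirus may merely tether to heparan sulfate and an effect on firmer receptor binding can go unseen. Your virus met the cells at 37°C, so your counts already include stable attachment. You need no further binding experiment for this claim.

Go ahead with the ordinary analysis. For each independent experiment, divide treated by control capsids per cell, including both surface and internal particles. Then divide the treated fraction of envelope-free capsids by the control fraction. Plot both ratios with confidence intervals, so that readers can see how small an attachment effect you can exclude. Their product estimates relative capsid delivery, and it should sit near your relative infection, as your description suggests it does.

You can write, "The antibody did not detectably reduce attachment at 37°C but reduced penetration into lung fibroblasts." Keep the cell type in that sentence, because the same inhibitor can act differently in other cells.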